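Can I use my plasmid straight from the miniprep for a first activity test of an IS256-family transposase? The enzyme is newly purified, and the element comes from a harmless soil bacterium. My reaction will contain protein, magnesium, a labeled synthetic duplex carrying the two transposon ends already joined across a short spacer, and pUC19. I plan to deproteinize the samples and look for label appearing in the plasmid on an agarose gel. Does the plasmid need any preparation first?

Yes, you can use the miniprep as it is, provided it is clean and mostly supercoiled.

Plasmid form becomes a concern when the enzyme must make the junction itself, by joining two ends carried on a donor plasmid. Supercoiling can suppress that step, at least for one member of this family, and the donor is then best cut open beforehand. Your duplex has its ends already joined, and pUC19 serves only as the target. You are measuring integration, for which supercoiled DNA is the usual choice and can react much faster than linear DNA.

Go ahead with the uncut plasmid. Start with submicromolar transposase, around 0.25 micromolar, and take several time points. Make sure that each end in the duplex includes its full subterminal binding site, because ends shorter than about 25 base pairs may perform poorly. Run a no-protein or inactive-enzyme control next to the reactions. Label that moves into plasmid-sized products only with active enzyme, and stays there after deproteinization, is the evidence of integration that you want.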